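A lung biologist would naturally assume that when nanoparticles cross one cell layer later than another, its cells transport them more slowly. But cultures cover themselves with different depths of liquid, and a deeper covering possibly accounts for the delay.

Similarly, a microscope that senses surfaces with a hovering pipette appears to report pure height. It hovers closer over strong charge, however, so weakly charged patches seem too tall. Each measurement mixes its target with another trait.

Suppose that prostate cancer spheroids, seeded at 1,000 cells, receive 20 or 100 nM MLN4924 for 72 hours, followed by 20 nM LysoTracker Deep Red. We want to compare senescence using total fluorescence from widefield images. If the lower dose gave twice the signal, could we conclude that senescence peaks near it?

| Measurement | Intended meaning | Other contributor |
|---|---|---|
| Particle crossing | Cell transport | Liquid depth, possibly |
| Pipette position | Thickness | Charge |
| Total fluorescence | Senescence | Viable tissue |

The lower dose permits more growth, so it would look more senescent through size alone.

Total Deep Red in fact tracks viability in this system. It labels the living outer layers and decreases with dose, closely following ATP, while arrest adds little to mean intensity. Expect vehicle to be at least as bright as the supposed peak. Run a full dose series, normalise to vehicle, fit a descending curve and confirm it against ATP in the same wells. Use area, mean intensity and a caspase probe to distinguish likely arrest from killing.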